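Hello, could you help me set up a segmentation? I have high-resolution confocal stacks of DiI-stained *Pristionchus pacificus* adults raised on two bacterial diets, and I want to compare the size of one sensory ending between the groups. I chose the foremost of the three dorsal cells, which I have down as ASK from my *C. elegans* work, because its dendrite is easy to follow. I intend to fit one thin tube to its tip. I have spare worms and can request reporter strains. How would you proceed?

Settle the cell's identity before fitting anything, because it is probably ADF, and a single tube would miss much of its ending. The dorsal row is ASK, ADL, ASI in *C. elegans*. In your species, the putative ADF fills and ASI does not, giving a similar row that most likely reads ADF, ASK, ADL. Borrowed names get all three wrong.

1. Trace the axons, and spend most of your effort here. Only ADL bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. It should be the rearmost cell. Trust that route even though ADL has one cilium here and two in *C. elegans*.
2. Stain spare adults with DiO as well as DiI. DiO fills only ADL and the more ventral ASJ. Counting forward from the dorsal cell with both dyes gives ASK, then ADF.
3. Request reporters characterized in *P. pacificus*. *Ppa-odr-7* should label your cell and the more ventral AWC. *Ppa-odr-3* should label the middle cell and the putative AWA.
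4. Now build the model. For ADF, outline a large, irregular periciliary compartment roughly 14 µm behind the nose tip, with two cilia running forward into the channel. Calibrate that distance on pilot images from each diet. Tightly bundled cilia may look single. If you specifically need ASK, fit your tube to the middle cell's ending.
5. Check against the surrounding anatomy. The channel holds 13 cilia from 11 neurons, although DiI reveals only some. None is winged, and AFD's finger-bearing ending stays in the sheath. The unfilled putative AWA also has two cilia, so that count alone cannot identify ADF. Avoid using channel position or sheath entry order, which can differ between sides.

Write "putative ADF" in your figures. ADL is well supported, but the ADF name rests largely on ending shape, the ultrastructural evidence is limited, and neither name establishes function. Rebuild the map if you add dauers.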